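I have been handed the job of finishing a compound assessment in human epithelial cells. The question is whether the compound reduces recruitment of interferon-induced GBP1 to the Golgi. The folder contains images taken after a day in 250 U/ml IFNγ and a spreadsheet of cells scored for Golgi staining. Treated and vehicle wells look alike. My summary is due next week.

The amount of GBP1 available to load depends on the interferon dose. At 250 U/ml, there might be enough to fill the Golgi despite partial inhibition. The spreadsheet also treats faint and bright staining alike, so I cannot yet call this compound inactive.

My priority is a dose curve in vehicle cells, using 0, 0.1, 0.3, 1, 3, 30 and 250 U/ml. I will then compare compound and vehicle at the weakest dose giving dependable signal, further up the slope and at 250, checking that total GBP1 matches.

I will outline 20–40 Golgi regions per condition with a separate marker and measure GBP1 above background, keeping exposure constant and unsaturated. Each independent repeat gives me 1 − (treated mean / vehicle mean) at every dose, and I will calculate confidence intervals across repeats.

Support for this approach is slim and comes from mouse vacuoles, so I must find the window in these cells myself. If intensity holds steady all along the slope, I can report a negative. Until then, my summary will say that the question is open.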